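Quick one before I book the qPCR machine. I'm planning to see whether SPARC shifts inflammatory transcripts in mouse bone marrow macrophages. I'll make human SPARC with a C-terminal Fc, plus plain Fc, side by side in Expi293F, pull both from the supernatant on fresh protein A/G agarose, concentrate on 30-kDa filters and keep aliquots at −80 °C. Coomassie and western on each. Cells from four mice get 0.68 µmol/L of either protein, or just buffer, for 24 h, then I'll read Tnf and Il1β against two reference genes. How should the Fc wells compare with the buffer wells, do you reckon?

I'd expect the Fc wells to look much like the buffer wells, with Tnf and Il1b both near their low resting levels and fold changes scattered around one across the four mice.

The thing I'd wonder about with any recombinant protein on macrophages is endotoxin, since they respond to very little and neither Coomassie nor a western would reveal it. But it needs a source. You're expressing in mammalian cells, purifying from sterile culture supernatant and using fresh resin, so the usual routes, an E. coli host or a column with a bacterial history, aren't there. Your dose works out at roughly 35 µg/mL of Fc dimer. If the prep carried, say, 0.1 to 1 EU/mg, the wells would get roughly 0.4 to 4 pg/mL of LPS, which is unlikely to move these transcripts much at 24 hours. A strong response would take a considerably dirtier prep, and with ordinary clean buffers and plasticware I wouldn't predict one. Making the two proteins side by side also means that contamination from shared reagents would tend to show up in the Fc wells.

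As for the Fc itself, mouse macrophages do bind human IgG Fc, but activation depends on clustering their receptors. Soluble, unaggregated Fc occupies receptors without cross-linking them much, and single-use aliquots at −80 °C should keep it largely in that state. Resting Il1b is low enough that its fold changes can be noisy, so a small wobble in one culture wouldn't mean much.

Go ahead and book the machine. Use Fc versus buffer to confirm a quiet baseline, and SPARC–Fc versus Fc, paired within each mouse, as your test of SPARC.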